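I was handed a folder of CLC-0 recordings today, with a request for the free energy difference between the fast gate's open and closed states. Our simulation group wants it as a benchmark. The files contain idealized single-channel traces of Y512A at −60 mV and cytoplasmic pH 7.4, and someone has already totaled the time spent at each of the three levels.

I need ΔG = −RT ln[Po/(1−Po)], so Po must describe the fast gate alone. Those totals won't do, because Y512A keeps closing its slow gate, sometimes for under 200 ms, which I would overlook by eye. Dragging Po from 0.6 to 0.54 would more than halve the magnitude of ΔG.

I'll return to the events, fit the fast component of the zero-current durations, and exclude closures beyond five time constants, around 50 ms. Then I'll rebuild the level totals and use Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂). I'll also suggest the cleaner C212S for future benchmarks.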